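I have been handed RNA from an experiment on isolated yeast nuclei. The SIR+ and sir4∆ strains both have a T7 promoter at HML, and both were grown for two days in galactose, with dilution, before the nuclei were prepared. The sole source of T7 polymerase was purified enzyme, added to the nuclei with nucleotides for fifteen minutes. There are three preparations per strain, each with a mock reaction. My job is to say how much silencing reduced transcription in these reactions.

I will divide the normalized reporter signal in sir4∆ by that in SIR+, after subtracting each mock reaction's background and confirming that both signals are measurable.

Two days in galactose would worry me if the cells had been making polymerase throughout, because silent chromatin leaks under prolonged exposure and then appears weakly protective. That would call for raffinose cultures and a brief induction. Here, the chromatin first met the enzyme in the tube, for fifteen minutes. No escape could have accumulated during growth, so the straightforward comparison stands.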